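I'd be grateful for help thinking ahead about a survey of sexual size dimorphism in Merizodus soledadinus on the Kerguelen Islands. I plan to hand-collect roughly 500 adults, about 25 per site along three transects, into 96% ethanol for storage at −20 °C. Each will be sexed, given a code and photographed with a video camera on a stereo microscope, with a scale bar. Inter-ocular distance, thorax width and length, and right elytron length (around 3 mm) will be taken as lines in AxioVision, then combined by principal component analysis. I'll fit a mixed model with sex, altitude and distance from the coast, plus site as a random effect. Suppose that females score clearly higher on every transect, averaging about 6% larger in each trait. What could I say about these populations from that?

The measurement begins with which beetles are picked up. Hand collection may leave small or well-hidden individuals behind, but creating a 6% difference would require strongly sex-specific size selection on every transect. That is unlikely when both sexes are gathered together. Adults do not moult again, so age adds little variation in these hard parts.

In ethanol, water and some lipid leave the body, and the abdomen may shrink. This would affect mass or total length, but the head, pronotum and elytron are rigid cuticle and retain their dimensions. Eggs likewise swell the abdomen without enlarging these structures.

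At photography, some length is lost to tilt, and line placement adds error. However, 6% of a 3 mm elytron is about 180 µm, against a rough error of 10–30 µm. Equivalent foreshortening would require males to be tilted consistently by about 20 degrees. The smaller traits are proportionally noisier, but random error would blur the difference. Finally, because all four traits increase together, the first principal component should retain the size difference, leaving mainly shape and noise in the others.

The result would support female-biased sexual size dimorphism in the sampled populations, with adult females about 6% larger in linear dimensions, consistently across transects and after accounting for altitude, coastal distance and site. Similar percentages across traits suggest a difference in overall size with little change in these proportions. Whether dimorphism varies along the gradients would require interactions with sex, and its cause, such as fecundity selection, would remain a hypothesis.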